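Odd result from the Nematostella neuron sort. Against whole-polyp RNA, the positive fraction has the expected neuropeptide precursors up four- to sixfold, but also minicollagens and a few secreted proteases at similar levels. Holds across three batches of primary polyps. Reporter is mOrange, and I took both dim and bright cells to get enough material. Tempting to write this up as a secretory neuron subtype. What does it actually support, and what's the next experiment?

It supports a fraction containing neurons, probably mixed with developing cnidocytes (minicollagens) and gland cells (proteases). Bulk RNA cannot show co-expression, so it doesn't establish a subtype. These lineages share progenitors, and lingering mOrange could put them in your dim gate. Autofluorescence or doublets could too.

Next, sort dim and bright live singlets separately, gating against non-transgenic polyps, and run qPCR for a neuropeptide precursor, Ncol3 and a protease. Pool more polyps rather than widening the gate. Neuropeptides in bright cells and the others in dim cells would indicate a mixture.

The deciding test is double fluorescent in situ or HCR with mOrange immunostaining. Consistent co-expression within individual neurons would justify pursuing the subtype with single-cell sequencing.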